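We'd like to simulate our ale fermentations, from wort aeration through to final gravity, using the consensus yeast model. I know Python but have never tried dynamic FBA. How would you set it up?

I'd use yeast-GEM with COBRApy and write a simple time-stepping loop. At each step, turn concentrations into uptake bounds, maximise growth with parsimonious FBA, and update each concentration by flux times biomass times the step. Start with 0.1 hour steps during aeration and 0.5 hours afterwards, capping uptake at what remains.

- Track biomass, glucose, fructose, maltose, maltotriose, amino nitrogen, oxygen, ethanol and glycerol, counting sucrose as hexoses. For 12 °P wort, start near 85 g/L fermentable sugar, 200 mg/L free amino nitrogen, 8 mg/L oxygen and 0.4 g/L dry yeast.
- Use Michaelis-Menten uptake, with glucose repressing maltose and maltotriose use and ethanol inhibiting uptake. Add maltotriose transport and hydrolysis if missing.
- When oxygen runs out, apply the repository's anaerobic changes. Supply sterols and unsaturated fatty acids from a finite pool built during aeration, or aeration will barely affect your results.
- Once lipids or nitrogen stop growth, maximise ATP turnover so fermentation continues. Relax maintenance as sugar runs out to avoid infeasibility.
- Calculate apparent gravity from remaining extract, including dextrins, and ethanol.

Get a glucose-only version working first, then fit uptake parameters to one real fermentation and test on another. A forced fermentation gives you the attenuation limit cheaply. If gravity is all you need, a plain kinetic model is easier to fit, and esters and diacetyl need their own kinetics either way.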